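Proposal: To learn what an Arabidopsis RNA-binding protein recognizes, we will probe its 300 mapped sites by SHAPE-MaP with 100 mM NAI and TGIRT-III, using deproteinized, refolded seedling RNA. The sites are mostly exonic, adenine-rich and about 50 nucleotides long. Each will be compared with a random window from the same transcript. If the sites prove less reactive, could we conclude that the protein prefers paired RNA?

Review: Shielding by the bound protein is the obvious objection, but the protein will have been removed before probing. My concern is that the sites and their controls differ in composition. When a method's sensitivity varies with residue type, selecting for sequence also selects for signal strength, and a sequence preference can pass for a structural one.

These sites are enriched in adenine and the random windows are not. Under-reporting of adenine would lower the sites systematically, however many were averaged. A protein that binds open, adenine-rich RNA could then be described as binding duplexes.

The conclusion would therefore not follow. Adenine responds strongly in many SHAPE protocols, yet with NAI and TGIRT-III its mutation rate can rise least of all. The enzyme may record its adducts inefficiently, although reduced modification is also possible, and the evidence is limited to one protocol.

Please measure each base's increase over a solvent control before normalizing, using positions with at least 1,000 reads in both libraries. Establish whether adenine is weak even where ribosomal RNA is known to be unpaired and accessible. Then repeat the comparison with adenines removed from both sites and controls, and argue for pairing only if cytosine, guanine and uracil support it.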